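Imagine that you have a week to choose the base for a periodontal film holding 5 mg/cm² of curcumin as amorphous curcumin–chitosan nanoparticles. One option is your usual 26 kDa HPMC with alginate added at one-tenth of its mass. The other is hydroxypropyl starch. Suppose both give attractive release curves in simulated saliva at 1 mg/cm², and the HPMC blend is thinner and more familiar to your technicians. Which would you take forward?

Take the starch. Those attractive curves cannot decide the matter, because matrices that resemble each other at low loading can differ sharply at high loading. With these particles at 5 mg/cm², plain HPMC releases just a few percent in four hours. That can be less than half the milligrams you get from one-fifth of the loading. Alginate improves the weak film, but it fails in the strong one and reduces entrapment. Swapping glycerol for propylene glycol won't save HPMC either.

Hydroxypropyl starch releases most of the dose. Faster disintegration may be the reason, but polymer chemistry and content differ too, so don't turn that into a rule for picking matrices.

Prepare it at 15% w/v, pregelatinize at 80 °C and plasticize with 5% w/w glycerol. Pour to a depth of 4 mm, then give it 3 hours at 60 °C. The price is a thicker film, a narrow miss on content uniformity and some crystallization in accelerated storage.

Spend your week confirming starch at 5 mg/cm² against a low-loading control, in both milligrams and percent.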